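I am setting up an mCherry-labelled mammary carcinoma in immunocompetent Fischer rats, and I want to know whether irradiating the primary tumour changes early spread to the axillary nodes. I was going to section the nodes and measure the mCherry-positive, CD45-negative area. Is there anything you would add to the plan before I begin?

Check the follicles. In female C57BL/6 mice with EO771 tumours, CD45-negative follicular dendritic cells collect tdTomato even when spread is poor. Whether your rats do this is unknown, but it would inflate your area. Match primary sizes, and stain several nodes per group with DAPI and rat-validated reagents for these networks (CD21/35) and follicles (IgD). Process unlabelled-tumour controls identically, and verify that networks show and labelled tumour still fluoresces. I suggest cell counting, though it has not been compared with bulk readouts. Exclude above-control network signal and macrophages, then count intact, nucleated, mCherry-filled cells.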